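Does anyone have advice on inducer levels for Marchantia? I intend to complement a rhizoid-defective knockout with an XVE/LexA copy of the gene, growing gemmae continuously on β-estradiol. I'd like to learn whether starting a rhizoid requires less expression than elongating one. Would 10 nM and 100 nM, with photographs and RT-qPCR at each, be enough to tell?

Those doses could miss at either end. Moss rescue can change state with twofold steps below 1 nM, while some lines need 1 µM for peak induction. Anticipate both in liverwort and check.

Set thresholds from the rhizoids, which can remain informative if, as I'd expect, small dose increases move transcripts less than RT-qPCR can discern. Try closer doses around any change, and titrate from 1 nM to 1 µM if the highest improves expression or rescue.

Before concluding that rescue has stalled or failed, plate 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM.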